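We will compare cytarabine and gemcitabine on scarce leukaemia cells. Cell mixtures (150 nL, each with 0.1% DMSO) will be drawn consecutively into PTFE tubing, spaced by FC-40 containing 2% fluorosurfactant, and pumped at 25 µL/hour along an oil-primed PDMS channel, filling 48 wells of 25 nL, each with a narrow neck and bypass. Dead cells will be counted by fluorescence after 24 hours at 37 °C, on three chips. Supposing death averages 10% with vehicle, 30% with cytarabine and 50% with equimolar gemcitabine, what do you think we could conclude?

My first thought is that every mixture travels through the same tubing and passes wells that are already filled, so I need to consider carryover. Each 150 nL plug can fill about six wells, which makes about eight plugs per chip. FC-40 wets the PTFE and the primed channel, keeping a film of oil between the plugs and the walls, while the surfactant resists merging at the well entrances. At 25 µL/hour, a plug passes a given point in about 20 seconds, so contact is brief.

The 24-hour incubation offers more time for exchange, but cytarabine and gemcitabine are very polar nucleosides with little tendency to enter fluorocarbon oil or PDMS. Surfactant-mediated transfer should also be slight. To produce the 30% death in the cytarabine wells, gemcitabine would have to arrive at an active dose while largely sparing the vehicle wells. I find that unlikely, and modest mixing would tend to shrink the differences rather than create them.

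I also wonder about water loss through PDMS, since 25 nL droplets at 37 °C can shrink, concentrating both salts and drug. That calls for a humidified chip, but severe drying should kill the vehicle cells too. With only 10% dying there, I doubt it is large, and it would affect both drugs' droplets similarly.

So I would take the result at face value: both drugs kill these cells, and gemcitabine kills more at this concentration over 24 hours. Correcting for background, cytarabine kills about 22% of the cells that would otherwise have survived, and gemcitabine about 44%. Provided the ordering holds across the three chips, that is a sound comparison. It doesn't establish twice the potency, which would need dose-response curves, or predict which drug would work better in a patient.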